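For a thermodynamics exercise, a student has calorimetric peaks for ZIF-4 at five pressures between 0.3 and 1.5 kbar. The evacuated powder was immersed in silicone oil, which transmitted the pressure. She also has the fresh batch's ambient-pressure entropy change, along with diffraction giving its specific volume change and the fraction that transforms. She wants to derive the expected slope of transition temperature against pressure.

Along the phase boundary, both phases have equal Gibbs energies, so Δv dp = ΔS(active) dT. The calorimeter registers only the transforming fraction f, giving ΔS(total) = fΔS(active). Hence dT/dp = fΔv/ΔS(total).

Fresh-powder inputs can fail when a pressurizing gas enters the pores, lastingly shifting the transition and deactivating material. Here the medium is silicone oil, which stays outside the pores, and ZIF-4 reportedly remains reversible in it to about 4 kbar. She can insert her fresh-batch values and compare the result directly with the slope through her five points.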